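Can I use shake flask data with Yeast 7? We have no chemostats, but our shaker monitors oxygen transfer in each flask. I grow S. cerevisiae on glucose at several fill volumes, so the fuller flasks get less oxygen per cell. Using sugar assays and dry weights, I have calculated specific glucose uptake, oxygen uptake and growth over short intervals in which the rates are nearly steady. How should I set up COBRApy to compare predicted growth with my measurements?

Start with `model.reactions.get_by_id("r_1117").bounds = (0, 0)`, and keep that setting for every flask. It disables a mitochondrial aspartate transport reaction with no known literature support. Left open, the reaction allows a loop that boosts predicted growth at high glucose-to-oxygen ratios, even with both uptakes specified. The fault lies in the network, so flasks are as exposed to it as chemostats.

Next, assign each interval's glucose rate to r_1714 and its oxygen rate to r_1992, both negative and in mmol per gram dry weight per hour. Maximize growth, repeat with an unedited copy, and plot both sets of errors against the uptake ratio. Expect the largest correction in the most fermentative intervals.

Should those still come out high, run `cobra.flux_analysis.pfba(model)` on the worst one. This minimizes total flux while preserving optimal growth. Follow any outsized internal or exchange fluxes, look up the proteins involved, and disable unsupported loop reactions one by one, rechecking all flasks. Save ATP maintenance for the end, since tuning it cannot remove a loop.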